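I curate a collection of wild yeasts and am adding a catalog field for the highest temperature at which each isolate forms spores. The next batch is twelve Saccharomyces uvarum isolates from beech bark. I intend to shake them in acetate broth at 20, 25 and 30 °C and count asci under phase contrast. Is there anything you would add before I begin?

Add plates at every temperature, because the limit you record depends on the culture method. Around 30 °C, S. uvarum can look nearly incapable of sporulating in broth yet form abundant asci on agar. Grow each isolate overnight in YPD at 25 °C, resuspend in water and spread on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Count after ten days. Not every isolate will necessarily benefit, so retain the broth series as a check, and list the method beside each limit in your catalog.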